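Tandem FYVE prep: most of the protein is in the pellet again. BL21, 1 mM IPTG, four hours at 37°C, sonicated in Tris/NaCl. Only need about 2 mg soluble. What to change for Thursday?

Induce colder, since fast expression at 37°C is probably outrunning folding. Grow 2 litres to an OD600 of 0.6, cool to 18°C, then induce with 0.1 mM IPTG for 16 to 18 hours. Add 50 µM ZnCl2 at induction, because each FYVE domain needs two zinc ions. If Thursday is purification day, induce on Wednesday evening.

Lyse in 50 mM Tris pH 7.5, 300 mM NaCl, 10% glycerol, 0.5 mM TCEP and 10 µM ZnCl2, with lysozyme and EDTA-free protease inhibitors. Sonicate in short bursts on ice, and keep EDTA out of every buffer. Purify the supernatant even if the pellet band still dominates, as you only need 1 mg per litre.

Run equivalent amounts of total, supernatant and pellet on a gel. If the pellet also contains most of the host proteins, lysis was incomplete, so resuspend and sonicate again. If it is mostly your protein, folding is still the problem.

In that case, scaling up is the quickest route to 2 mg. If almost nothing is soluble, move to an MBP fusion before attempting refolding.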